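## Cerebellar interneurons can die before week three

For calcium imaging with AAV, people usually wait three weeks for expression and expect weeks of healthy cells afterward. Mouse cerebellar interneurons near an AAV2/1-hSyn-D3cpv injection are ready by days 3–4, and their imaging window closes around day 6. Axons bleb 2–3 days later, and cells die within another 2–4 days. The evidence for this damage is visual and unquantified, so when function declines, and what fraction of cells dies, isn't established.

This timing holds in crus II of C57BL/6 mice injected at 25–40 days old with 35 nL at 1–5 × 10^8 transducing units/µL. Whether it extends to other doses, virus preparations, indicators, ages or regions isn't established. Purkinje cells expressing D3cpv through two-virus tTA amplification last longer, to about day 20.

The cause isn't established; concentrated virus near the injection site, contaminants or indicator overload could explain it. Do not judge health by brightness, because dimmer Purkinje cells can die while bright ones survive. Blebbing also occurs in fields that were never imaged, though that evidence is anecdotal.

## Image early and pretreat with mannitol

Start by imaging interneurons from days 3–4. This is workable, although whether it gives better recordings than waiting isn't established. It is working if cells respond to snout airpuffs and their axons, especially the baskets around Purkinje somata, stay free of blebs for 2–3 days after your last session. Average about 40 trials in awake mice, because anesthesia abolishes these responses.

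To gain time, inject 15% D-mannitol in PBS intraperitoneally at 30 mL/kg, 15 minutes before the virus, and mount the cranial window 24 hours later. This protocol roughly doubles the imaging window, to about day 12 for interneurons and six weeks for Purkinje cells. It delays damage without preventing it. Keep both steps, because the later implantation may supply some of the benefit.

## Let a pilot set the deadline

For each virus batch, inject two or three mice with your working dose and two or three with a tenfold dilution. Take structural stacks every 2–3 days from day 3 until three days after your usual schedule would end, looking for blebs and missing cells.

If the working dose causes no damage, keep the usual three-week schedule. If only the dilution stays healthy and it is bright enough, use it. Otherwise, use the mannitol protocol and plan recovery, training and imaging backward from the deadline. The first schedule to try, though it is untested, is to habituate mice before surgery and finish by day 10, or day 5 without mannitol. If piloting your chosen protocol shows earlier damage, finish 2–3 days before it appears.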